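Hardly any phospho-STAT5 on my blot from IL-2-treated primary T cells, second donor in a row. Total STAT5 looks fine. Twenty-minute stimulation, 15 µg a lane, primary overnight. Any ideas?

My first suspect is phosphate loss during harvest. Tyrosine phosphatases need fresh, activated orthovanadate (1 mM), as fluoride alone won't do. Better still, spin briefly and lyse straight into hot SDS sample buffer.

If that's covered, consider the cells. Resting T cells mostly lack CD25, so they need around 1,000 IU/ml IL-2. Blasts respond to 100 IU/ml, best after washing and resting overnight without it. Your timing and loading are fine.

Next time, compare unstimulated cells, your current IL-2, a fresh vial and pervanadate, all lysed directly, plus fresh IL-2 with your usual lysis. Probe in 5% BSA in TBST. If even pervanadate is blank, replace the antibody. If only pervanadate works, try phospho-flow with CD25 staining, which reveals small responding populations that a blot dilutes out.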